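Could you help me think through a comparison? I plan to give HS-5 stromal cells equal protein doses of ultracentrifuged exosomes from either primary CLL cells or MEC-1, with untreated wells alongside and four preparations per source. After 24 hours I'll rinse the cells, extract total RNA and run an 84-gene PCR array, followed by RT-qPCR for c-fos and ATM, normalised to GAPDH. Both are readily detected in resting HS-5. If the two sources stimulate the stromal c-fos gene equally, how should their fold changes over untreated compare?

The way this could mislead you with normal-looking untreated wells is if the exosomes delivered c-fos mRNA themselves. Both donors and recipients are human, so your primers cannot distinguish their transcripts, and rinsing will not remove internalised vesicles. If primary CLL exosomes carried more, they would appear to be the stronger stimulus.

To matter, though, that cargo would have to rival the cells' own supply. Readily detected c-fos suggests roughly a few to tens of copies per cell. Any particular mRNA is usually very rare in exosomes, perhaps one copy per hundred thousand vesicles or fewer, so even uptake of ten thousand vesicles per cell would add only a fraction of a copy. Any that reaches the cytoplasm should also decay quickly. Carryover could dominate for a gene silent in HS-5, but it is unlikely to here, and the same reasoning protects abundant GAPDH.

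You should therefore expect about the same fold change from both sources, with a ratio near one. Both may be modest, because c-fos induction usually peaks within an hour or so and may have largely subsided by 24 hours.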